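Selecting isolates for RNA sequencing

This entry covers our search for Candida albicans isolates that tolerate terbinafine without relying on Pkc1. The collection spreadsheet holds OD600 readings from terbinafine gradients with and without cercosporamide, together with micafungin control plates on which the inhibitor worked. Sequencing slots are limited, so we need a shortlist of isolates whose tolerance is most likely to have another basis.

A hasty shortlist of unshifted isolates could fill the sequencing run with strains that do depend on Pkc1. Cercosporamide can give false negatives with terbinafine and reportedly protects hypersensitive mutants against it.

1. Mark existing negatives as unresolved. The micafungin controls establish inhibitor activity, but compatibility is specific to each partner.
2. Retest with staurosporine, which can reveal the missed dependence. Titrate twofold over about 5 to 1,000 ng/mL for each isolate, taking the highest dose that spares about 90% of growth to limit toxicity.
3. Incubate paired terbinafine gradients, including mildly inhibitory doses, for 48 hours at 30°C. Normalize blank-corrected OD600 to each arm's terbinafine-free wells to account for the inhibitor's own effect.
4. Drop isolates that now reach 80% inhibition at less terbinafine, because Pkc1 involvement remains plausible.
5. Shortlist the rest only if staurosporine enhances micafungin and neither improves growth under terbinafine nor rescues an available hypersensitive strain. Evidence across isolates is thin, so these checks matter.
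6. Keep assignments provisional until tested genetically, because staurosporine is unselective.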